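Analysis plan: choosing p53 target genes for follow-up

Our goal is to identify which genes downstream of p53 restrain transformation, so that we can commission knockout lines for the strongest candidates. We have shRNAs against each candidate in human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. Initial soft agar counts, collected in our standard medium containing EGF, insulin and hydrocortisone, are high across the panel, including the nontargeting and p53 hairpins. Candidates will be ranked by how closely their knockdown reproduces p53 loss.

Before ranking any gene, repeat the two reference hairpins with EGF, insulin and hydrocortisone withheld for the first three days in agar. Constant supplementation can let p53-intact cells form colonies freely, so the existing counts may rank little more than noise.

Plate washed cells with inducer in both layers and the overlay, all lacking the three supplements. Restore them on day 3, refeed equal volumes with inducer every two to three days, and count at about three weeks. Include continuously supplemented and uninduced wells, because this timing rests on one mammary system. Check RAS induction and survival during withdrawal in adherent cultures.

Proceed only when nontargeting colonies are scarce and p53 knockdown colonies are plentiful. If background persists, look for serum or pituitary extract and extend withdrawal. If both references fail, check viability and shorten it.

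Then rerun the panel, scoring each replicate's counts as (candidate − nontargeting) ÷ (p53 knockdown − nontargeting). Commission knockouts for consistently high scorers, recognizing that they may govern tolerance of deprivation as well as anchorage independence.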